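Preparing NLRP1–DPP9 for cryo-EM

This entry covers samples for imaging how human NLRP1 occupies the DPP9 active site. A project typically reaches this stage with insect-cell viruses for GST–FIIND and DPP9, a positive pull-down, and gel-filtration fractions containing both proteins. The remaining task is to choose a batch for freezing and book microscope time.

1. Do not freeze the two-virus material. FIIND remains tightly assembled after cutting itself, so it provides too little free UPA to fill the active site. Its micromolar binding to DPP9 is enough to give convincing purification gels.
2. Repeat the expression with an additional SUMO–UPA virus. This is the decisive change. Put residue 1213 immediately after SUMO, so that host proteases generate the native N-terminus that DPP9 accepts.
3. Choose M1184V for the FIIND construct, because wild type yields many uncleaved oligomers.
4. Capture on glutathione resin, cleave off GST, and gel-filter. Reject void and oligomer fractions, since oligomers can carry DPP9 too.
5. Run old and new batches on SEC–MALS at 0.5–1 mg/ml. Outcomes differ among laboratories, so this local check is required. The binary complex should dissociate, leaving DPP9 dimer at 190–200 kDa.
6. Fit the new batch's two overlapping peaks individually. Book the microscope when the earlier one is about 250–265 kDa, which fits one FIIND and one UPA per dimer.
7. Assess each protomer during image processing, because occupancy on grids may differ from that in solution.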